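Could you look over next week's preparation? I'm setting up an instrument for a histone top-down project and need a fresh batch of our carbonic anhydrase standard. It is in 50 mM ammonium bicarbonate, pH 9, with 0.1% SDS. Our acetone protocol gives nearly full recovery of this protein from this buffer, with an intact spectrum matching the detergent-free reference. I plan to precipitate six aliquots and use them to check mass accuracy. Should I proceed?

Yes, use your acetone protocol for all six aliquots.

The time to hesitate is when histones themselves are being precipitated from basic detergent buffer for intact mass analysis. With calf thymus histones, acetone leaves H1 undetectable and adds +98 Da satellites. The supporting data are few, but they are reason enough to use trichloroacetic acid for those samples or to test a split sample first.

Your tubes contain carbonic anhydrase, and you already know that this procedure returns it from this buffer in good yield with an unchanged spectrum. That answers the two questions that matter, which are whether the protein comes back and whether its mass is altered. Changing precipitant would only replace a proven preparation with one you would have to validate.

Keep your usual solvent volume, temperature and incubation time. Spin down the protein, remove the supernatant, air-dry briefly and redissolve in your normal spray solution. Then compare the measured mass with the reference value, and use the batch for your accuracy checks as planned.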